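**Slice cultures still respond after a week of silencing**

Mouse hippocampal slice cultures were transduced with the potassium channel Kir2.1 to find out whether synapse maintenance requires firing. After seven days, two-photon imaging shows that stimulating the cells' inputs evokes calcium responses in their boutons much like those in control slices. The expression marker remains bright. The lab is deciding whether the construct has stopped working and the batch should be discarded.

**Keep the slices until you have measured firing.** Bouton fluorescence depends on how much calcium each depolarisation admits as well as on spike number. Over days of channel expression, responses in axons and dendrites can normalise although spikes remain scarce. The evidence comes from NaChBac in one class of fly neuron, so it is only a possibility for Kir2.1.

**Test:** On the day you would score synapses, patch the cell bodies of around ten expressing neurons and ten given a marker-only vector. Note resting potential, then apply an ascending series of one-second currents from near −60 mV, going high enough for consistent control firing. Graph the number of fast action potentials at each current. Record input resistance too, remembering that Kir2.1 itself should lower it.

**Interpretation:** Far fewer spikes at matching currents mean that suppression persists, whatever the boutons show. Overlapping curves and similar resting potentials suggest that the manipulation is ineffective at this age.

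**Second choice:** Where recording is unavailable, repeat the imaging in the cell-body layer. Include every transduced soma in the mean ΔF/F, whether or not it responds.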